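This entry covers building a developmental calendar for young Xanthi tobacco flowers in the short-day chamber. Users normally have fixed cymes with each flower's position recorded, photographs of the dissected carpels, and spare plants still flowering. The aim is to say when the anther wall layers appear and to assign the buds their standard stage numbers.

1. Section each bud and score carpel fusion, inner tapetum and outer tapetum independently. The table places unfused carpels before the tapetum, but carpels stay open about two days after the inner layer appears. Photographs alone can therefore put anthers a stage too early.
2. Record pistil length, using sections below 3 mm, to give both organs a common scale.
3. Measure corollas daily on the spare plants. Choose a reference length R within exponential growth. Each corolla reaches it at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where lengths L1 and L2 bracket R at times t1 and t2.
4. Average the intervals between successive flowers by position, because these plastochrons can double along a cyme.
5. Index each fixed cyme as n + ln(Ln/R)/ln(Ln/Lnext), where flower n is the youngest exceeding R, Ln its corolla length, and Lnext the next flower's. Convert index differences into days and subtract successive plastochrons to age younger buds. This requires similar exponential growth rates.
6. Plot every marker against age, retaining conflicting buds because they reveal overlap. Allow about a day's uncertainty.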